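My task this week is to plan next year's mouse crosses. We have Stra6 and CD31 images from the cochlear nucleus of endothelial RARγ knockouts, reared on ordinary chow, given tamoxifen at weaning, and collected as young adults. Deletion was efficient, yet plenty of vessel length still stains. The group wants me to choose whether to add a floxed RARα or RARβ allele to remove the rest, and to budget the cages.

Most people would look up which receptor is more abundant in endothelium and start crossing. But that assumes another receptor drives the remaining Stra6. Our mice had ample vitamin A before tamoxifen, and expression established then can last for weeks. We could spend a year chasing compensation that isn't there.

I will budget first for the existing line, with deletion ahead of induction. The next dams go on vitamin A-free food at embryonic day 14, and their pups stay on it under health monitoring. Starting at weaning is untested, and liver stores could defeat it. Knockouts and Cre-negative littermates get 2 mg tamoxifen intraperitoneally on three consecutive days at four weeks, then 14,000 IU/kg vitamin A from week five until collection at week six. Unsupplemented littermates supply each genotype's baseline.

Provided baselines are low and controls recover fully, I can calculate dependence as 1 − (knockout gain over baseline / control gain over baseline). A value near one removes the case for a second receptor in induction. Substantial gain despite verified deletion would justify crosses. Our current images remain a maintenance comparison.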